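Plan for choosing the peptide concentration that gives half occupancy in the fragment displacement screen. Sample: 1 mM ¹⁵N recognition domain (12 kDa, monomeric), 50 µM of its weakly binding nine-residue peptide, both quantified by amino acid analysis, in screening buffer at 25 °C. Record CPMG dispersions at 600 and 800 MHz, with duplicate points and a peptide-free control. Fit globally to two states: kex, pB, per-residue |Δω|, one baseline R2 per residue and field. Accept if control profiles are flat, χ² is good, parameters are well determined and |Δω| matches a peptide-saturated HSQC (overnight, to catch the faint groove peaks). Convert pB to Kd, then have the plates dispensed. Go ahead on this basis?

The 50 µM of peptide can occupy at most 5% of the protein. Converting pB to Kd treats whatever the fit does not count as bound as free peptide, so the answer rests on a subtraction. A pB of 4.5% leaves 5 µM free and gives a Kd near 105 µM, while 4.0% leaves 10 µM and gives 240 µM. Amino acid analysis rules out gross concentration errors, but even a few percent matters here.

Where else could the peptide be? Binding to protein oligomers is unlikely with a monomeric domain, and flat control profiles would exclude detectable exchange within the free protein. Neither says what happens after the complex forms.

Why, then, are the groove peaks faint at saturation? A complex of about 13 kDa should give sharp signals. Residual exchange from incomplete saturation could broaden them, but so could interconversion between bound conformations. In that case there are at least three states, and the bound signals relax faster than the single baseline R2 allows. The fit can absorb this into kex and pB, potentially counting bound peptide as free.

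Would the acceptance criteria notice? Not reliably. A simplified model can give a good χ² and tight errors around a biased population. The shifts could also agree, since both the fit and the HSQC may report mainly the dominant bound conformation. Exchange within the complex is only a risk, but a population error of about a tenth can double Kd and carry through to every plate.

Hold the dispensing and take Kd from a direct HSQC titration in screening buffer at 25 °C. Use roughly 50 µM protein, take the peptide through to a clear plateau, and fit peaks that remain sharp and move smoothly, allowing for ligand depletion. That curve reflects total binding however many bound conformations exist. If it agrees with any CPMG estimate, nothing changes, and if it differs, use the titration value. Dispense at a total peptide concentration of that Kd plus half the protein concentration used in the screen.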